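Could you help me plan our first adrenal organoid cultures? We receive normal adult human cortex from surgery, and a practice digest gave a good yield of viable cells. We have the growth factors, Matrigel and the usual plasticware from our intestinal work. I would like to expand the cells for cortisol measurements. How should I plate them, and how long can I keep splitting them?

Seed the cells directly in medium on low-adhesion plates, without matrix, at about 30,000 per well of a 24-well plate. In Matrigel domes they tend to grow adherently, and most are lost at passaging. Domes suit stem cells that each build an organoid, whereas adult adrenocortical cells have limited capacity to divide and must gather together, which gel probably hinders. Look for floating organoids within a week, and retain them when feeding every three days. Schedule your measurements by passage three, because expansion then falls markedly. For more cells, start more wells.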